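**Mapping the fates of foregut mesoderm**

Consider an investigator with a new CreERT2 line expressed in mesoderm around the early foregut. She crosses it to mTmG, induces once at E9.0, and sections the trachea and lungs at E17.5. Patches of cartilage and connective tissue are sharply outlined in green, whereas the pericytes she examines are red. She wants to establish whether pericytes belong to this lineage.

An empty compartment may reflect the reporter's failure to recombine, however bright the surrounding tissue. Following brief induction, reporters sharing the Rosa26 locus can differ by more than an order of magnitude. Under Wnt2-CreERT2, for example, faint R26R-EYFP captures many more descendants than mTmG.

Because each driver needs its own comparison, induce littermates carrying one reporter or the other and determine the percentage of live cells labeled in several litters. Reexamine pericytes using the higher-yielding reporter, amplified with anti-GFP. Until then, describe them as unlabeled without assigning them a separate origin.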